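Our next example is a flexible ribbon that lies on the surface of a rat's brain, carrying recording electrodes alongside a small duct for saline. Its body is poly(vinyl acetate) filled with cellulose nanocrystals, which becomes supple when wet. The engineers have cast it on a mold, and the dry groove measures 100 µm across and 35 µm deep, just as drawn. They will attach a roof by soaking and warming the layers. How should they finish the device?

Most of you would peel it and bond it. Do that, and half to three quarters of the depth disappears during soaking and sealing. Instead, leave the dried film on its mold and hot-press it at 90 °C for an hour, so that it holds its shape. Press the roof too, and inspect a slice after bonding. Then remember that in the body, even a pressed 100 µm duct can stick closed. Make it about 50 µm wide, and test flow after implantation, because the evidence for that width is still slim.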